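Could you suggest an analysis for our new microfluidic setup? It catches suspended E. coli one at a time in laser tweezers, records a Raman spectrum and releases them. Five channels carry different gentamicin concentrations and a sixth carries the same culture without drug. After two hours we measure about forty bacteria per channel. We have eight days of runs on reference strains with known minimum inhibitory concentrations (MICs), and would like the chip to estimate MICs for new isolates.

Keep each trapped bacterium as its own observation. Around the MIC, gentamicin can raise nucleic-acid bands and lower protein bands in some cells, do the opposite in others, and leave the rest unchanged. A channel average can therefore resemble the control and inflate your MIC. A linear classifier also struggles, because the responders flank the unchanged cells.

After background removal and normalisation, subtract that run's mean drug-free spectrum from every cell in all six channels. Inspect principal component score histograms for two tails, and retain both.

Using susceptible strains, label the drug-free differences "no effect" and those at inhibitory doses "effect". Fit a support vector machine to the full differences with K(d,d′) = exp(−γ‖d−d′‖²), selecting γ and cost inside the training folds. Give each new cell one vote. The concentration where the majority becomes "effect" is your estimate, though the channel just below may waver.

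Support for this comes from few strains, and your optics may behave differently. Leave out entire days, compare with channel averages against the known MICs, and subsample to learn how many trappings you need.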